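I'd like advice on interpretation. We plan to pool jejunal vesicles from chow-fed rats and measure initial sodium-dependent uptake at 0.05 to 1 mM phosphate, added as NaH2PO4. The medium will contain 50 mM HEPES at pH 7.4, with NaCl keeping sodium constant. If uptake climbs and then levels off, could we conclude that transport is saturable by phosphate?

Your design resembles those where increasing a reagent also increases something that comes with it, which can then produce the apparent response. In feeding experiments, dihydrogen phosphate acidifies the food, and NaCl controls miss that. Intestinal uptake can then rise, although labs differ and acid's role is unproven. Such diets need checking against a pH-matched blend of monobasic and dibasic salts before phosphate gets the credit.

For that problem to arise, though, acidity must differ appreciably between conditions. Your highest dose releases less than 1 mM acid into 50 mM buffer, moving pH by only a few hundredths of a unit. All the vesicles also share one dietary history.

So yes, that curve would support saturable transport. Use NaH2PO4 as planned, and fit the initial rates for apparent Km and Vmax.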